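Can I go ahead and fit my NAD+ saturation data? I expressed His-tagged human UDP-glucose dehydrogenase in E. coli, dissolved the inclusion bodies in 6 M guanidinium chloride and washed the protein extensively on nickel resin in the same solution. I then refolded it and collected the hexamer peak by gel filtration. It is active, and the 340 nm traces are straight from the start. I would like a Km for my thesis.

Fit the initial rates you have to v = Vmax[S]^h/(K^h + [S]^h), and report K as the half-saturation constant along with h, which may fall slightly below one.

Extra cleanup is needed when this enzyme is purified folded from E. coli, because it retains the inhibitor UDP-4-keto-xylose, which causes a lag and inflates Km. Those preparations need an alkaline borate wash. Yours was unfolded and washed in 6 M guanidinium chloride, so it had no binding pocket to carry the nucleotide through. Your straight traces agree with that, and no stripping is needed.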